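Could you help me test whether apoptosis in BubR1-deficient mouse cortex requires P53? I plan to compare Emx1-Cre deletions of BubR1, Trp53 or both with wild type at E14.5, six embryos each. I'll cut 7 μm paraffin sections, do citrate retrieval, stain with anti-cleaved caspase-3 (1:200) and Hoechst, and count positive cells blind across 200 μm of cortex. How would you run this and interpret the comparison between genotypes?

Let's start with what lights up: cells that have activated caspase-3 and have not yet been cleared. Could that misrepresent completed death? For a false rescue, P53 loss would have to speed clearance greatly or divert dying cells into a caspase-3-independent route. Neither is likely to dominate, since P53 acts upstream of mitochondrial apoptosis and caspase-3 is the main executioner here. We can check pyknotic nuclei in the Hoechst channel we already have.

BubR1 loss may also thin the cortex, so fewer positive cells could partly reflect fewer cells. We should count matched, 200 μm wide dorsal columns from ventricle to pia, reporting positives both per column and per total nuclei. We score only signal associated with a nucleus, excluding loose debris and autofluorescent red cells.

We can run this as planned, staining all genotypes together and comparing embryo means with a BubR1-by-Trp53 interaction test. We expect little signal in wild type and Trp53 deletion alone, and plenty with BubR1 deletion. If the double mutant returns to baseline, the apoptosis requires P53 at E14.5. An intermediate value means partial dependence, with a P53-independent remainder. If P53 is dispensable, the double mutant stays as high as BubR1 deletion alone.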